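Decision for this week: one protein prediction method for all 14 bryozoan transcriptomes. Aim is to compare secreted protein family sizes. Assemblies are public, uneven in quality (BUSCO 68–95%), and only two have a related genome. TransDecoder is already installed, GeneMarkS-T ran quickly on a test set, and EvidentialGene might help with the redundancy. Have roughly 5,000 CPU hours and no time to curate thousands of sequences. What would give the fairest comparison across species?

I'd use TransDecoder on all 14, with identical settings and homology support. It keeps partial ORFs and lets you lower the length cutoff for small secreted proteins. Assembly quality and redundancy are likely to bias family sizes much more than the predictor will.

Run LongOrfs with `-m 50`, search the ORFs with DIAMOND at an E-value of 1e-5 against one broad metazoan database, then run Predict with `--retain_blastp_hits` and `--single_best_only`. Keep one protein per gene where isoform labels exist, and cluster every species with CD-HIT at about 95% identity and 80% coverage of the shorter sequence. Remove clear bacterial, algal and protist sequences using a wider database, since colonies carry plenty of passengers. This should fit comfortably in your budget if you skip full InterProScan.

TransDecoder can start too far upstream, making a signal peptide look like a transmembrane helix, so script one correction for all 14. Where Phobius finds no signal peptide but a helix starting within about 70 residues (an untested cutoff), trim to the nearest methionine before it and rerun, including partial ORFs. Keep the trim only if a signal peptide appears. Real anchors can pass too, so flag these proteins and compare results with and without the trims.

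Build families with OrthoFinder on the whole proteomes before running SignalP. Call a family secreted if, say, at least half its members with complete N termini have a signal peptide and no further transmembrane helix, then count its truncated members too. Filtering individual proteins first would make poor assemblies look as though they had lost secreted genes. To avoid counting fragments twice, require each member to cover over half the family's typical length.

As a check, plot counts against BUSCO completeness and duplication, and repeat the comparison using only assemblies above about 85%. Trust expansions that survive both this and a change of clustering threshold. Treat absences cautiously, because tissue and stage determine what was expressed. Use the two related genomes only to check your leading families, so that those species get no advantage.

GeneMarkS-T is a useful second opinion on your best and worst assemblies, but speed isn't your constraint. EvidentialGene becomes the better choice if BUSCO duplication stays high and uneven after clustering, in which case apply it to all 14.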